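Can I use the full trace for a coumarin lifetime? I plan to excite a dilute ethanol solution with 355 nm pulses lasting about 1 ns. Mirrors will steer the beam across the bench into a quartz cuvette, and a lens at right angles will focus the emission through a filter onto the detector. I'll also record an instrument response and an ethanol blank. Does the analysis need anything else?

Your plan is sufficient. An extra step can be needed when ultraviolet excitation and returning fluorescence share a fiber. In one germanium-core double-clad type, the fiber's glow arrives ahead of the sample's and shortens the apparent lifetime unless it is removed.

Your light travels by mirrors and a lens, so there is no fiber background to exclude, and trimming the leading edge would discard real coumarin emission. Record the ethanol blank at matching settings, subtract it, and fit the full trace with a decay convolved with your instrument response.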